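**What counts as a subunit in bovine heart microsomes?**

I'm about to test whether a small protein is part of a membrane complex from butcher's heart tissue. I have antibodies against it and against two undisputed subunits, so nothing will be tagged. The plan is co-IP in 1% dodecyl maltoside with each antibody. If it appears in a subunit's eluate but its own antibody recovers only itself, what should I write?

**Best answer**

Don't write it off. In the ER membrane protein complex of insect-stage *Trypanosoma brucei*, tagged genuine subunits often co-precipitate only one way. If that carries over to your antibodies and tissue, demanding the reverse would cost you a member. It isn't consistent between labs, so split one extract between both IPs of your undisputed pair and a native gel, which separates whole complexes.

If that pair co-migrates but precipitates one way, don't require reciprocity. If it works both ways, a one-way candidate needs more support: deplete a known subunit in cultured cells and see whether the candidate persists while losing its native band.

Watch your detergent especially. Human complex IV holds NDUFA4 at 0.08% dodecyl maltoside or below, but can lose it above that and still look assembled. Titrate down before believing a missing band.

An untagged control isn't meaningful here, so validate the antibodies on target-depleted cells, and include control IgG and an unrelated-protein blot. Write "subunit" once you have reproducible co-migration and specific co-precipitation either way.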